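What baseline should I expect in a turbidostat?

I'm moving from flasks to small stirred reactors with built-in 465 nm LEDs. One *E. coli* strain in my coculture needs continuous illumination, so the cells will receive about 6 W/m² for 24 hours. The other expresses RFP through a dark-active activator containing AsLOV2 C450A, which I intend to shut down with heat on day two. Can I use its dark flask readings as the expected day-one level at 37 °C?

Best answer: No, plan for RFP to be low before you apply heat, perhaps by tenfold or more. Losing the adduct-forming cysteine makes quick bench work safe, but a day of blue light can still push the domain into a lit-like state. Multiply irradiance by seconds and you get about 520 kJ/m², beyond the roughly 350 kJ/m² that suffices overnight. Stirring won't guarantee protection.

This is an extrapolation to your reactor, so first run that strain alone in lit and dark vessels at the same measured temperature, and follow RFP per OD.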